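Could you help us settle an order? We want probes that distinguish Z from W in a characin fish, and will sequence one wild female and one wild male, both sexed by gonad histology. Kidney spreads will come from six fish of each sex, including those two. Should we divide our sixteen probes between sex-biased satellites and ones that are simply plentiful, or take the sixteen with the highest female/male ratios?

With fish, people usually ask first whether the animals are correctly identified as male and female, but your histology covers that.

I'd think harder about letting one number per genome stand in for a map. Such a number responds weakly to a change in one small region, doesn't respond to a change of position, and shifts with any individual difference elsewhere.

For you, "elsewhere" is the autosomes. If they hold fifty times as much of a family as Z does, a fivefold enrichment on W gives a ratio of just 1.08. Equal blocks on the long arm of Z and the short arm of W give exactly 1. Your second option would probably discard both probes, while its winner could be a polymorphic autosomal cluster, even with megabases of female excess behind it.

Divide the order. Allow up to eight probes for families with ratios of 2 or more, no male reads, or ratios under 0.75, working down from the most abundant in each direction. Don't drop strongly female-biased families for being rare. They can be W-exclusive, although the support for this is narrow.

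Spend the remainder without looking at the ratio, on clearly tandem families from both the top of your abundance list and the 0.1–0.25% range. The even split is a judgment, and some leading families may just label every centromere. Find out on your twelve fish, scoring arm, position and number of sites as well as brightness.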